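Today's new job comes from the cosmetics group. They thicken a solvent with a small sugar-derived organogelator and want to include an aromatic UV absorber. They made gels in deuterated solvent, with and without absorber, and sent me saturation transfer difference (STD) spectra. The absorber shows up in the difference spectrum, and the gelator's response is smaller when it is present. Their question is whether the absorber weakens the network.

What would make that response shrink? A larger free pool would, but so would slower release from tighter fibres. These fibres have no set number of places to compete for, and the absorber could be building into them despite its size and evident exchange. I need to locate both components first.

1. I will remake the pair at identical gelator concentration, since swapping gelator for absorber would dilute it. When intensities plateau, I will quantify fully relaxed proton spectra against a coaxial standard. Rigid material is invisible, so solid fraction = 1 − visible/total.
2. I will run carbon-13 cross-polarisation magic angle spinning (CP/MAS) with the solvent still present, because drying would precipitate the absorber. Broad absorber peaks suggest disordered incorporation. Sharp ones matching the pure powder, with extra diffraction reflections, mean separate crystals.
3. I will repeat STD from 0.25 to 6 seconds, irradiating only the network against a 40 ppm reference. I will fit (I₀ − Isat)/I₀ to STDmax[1 − exp(−kt)] and compare the initial slopes, STDmax × k.

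Then comes the decision. Absorber STD with broad CP/MAS peaks supports co-assembly, and if more gelator is solid, the gel may well be stiffer. Weak STD without CP/MAS peaks suggests surface contact and perhaps no change. If the repeat shows neither, the absorber probably stays dissolved. More dissolved gelator would make me expect softening and follow the setting kinetics.

As a cross-check, I will measure proton T₁ during warming. An incorporated, exchanging absorber should track the gelator, with similar values across its protons that separate on melting.

This approach rests on one crystalline hydrogelator, with slower exchange only inferred, so I cannot assume it transfers to an organogel. I will measure the storage modulus before replying and treat differences of around 10% as possible noise.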